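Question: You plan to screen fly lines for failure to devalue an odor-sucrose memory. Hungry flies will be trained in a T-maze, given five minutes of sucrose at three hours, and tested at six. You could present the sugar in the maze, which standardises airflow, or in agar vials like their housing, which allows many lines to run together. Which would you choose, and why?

Model answer: The options deliver an identical reward in different environments. An animal experiences both together, so equal doses need not have equal consequences for memory. A screen for failure requires an environment in which normal animals succeed.

In flies, sugar in the maze leaves learned approach intact, whereas sugar in housing vials reduces it. With the maze, normal lines would look defective and true mutants would be indistinguishable from them. This is an empirical fact with no established mechanism. A change from the training context cannot account for it, because flies both trained and re-exposed in vials also lose performance.

I would choose the vials, each holding 3 ml of 1% agar and lined with dried sucrose paper, with plain-paper controls for every line. I would add no odor, as a novel one blocks the loss, and confirm that wild-type scores fall in these vials before screening.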